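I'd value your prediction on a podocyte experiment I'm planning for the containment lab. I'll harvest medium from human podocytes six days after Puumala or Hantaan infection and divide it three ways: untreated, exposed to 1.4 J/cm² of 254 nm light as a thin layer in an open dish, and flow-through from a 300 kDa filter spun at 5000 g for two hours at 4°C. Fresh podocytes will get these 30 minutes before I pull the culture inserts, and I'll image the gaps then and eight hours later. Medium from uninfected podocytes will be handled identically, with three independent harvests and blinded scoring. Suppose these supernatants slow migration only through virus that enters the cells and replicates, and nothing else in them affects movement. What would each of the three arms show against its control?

I want to check first whether each control really cancels what its treatment does. UV can generate peroxide and damage nutrients in medium, while filtration can remove large proteins, and either could change migration. But the uninfected medium receives the same handling. Cancellation would fail if the two media responded very differently, and with no other influence on movement supposed, I have little reason to expect that. It would matter mainly if the treated controls barely moved, which the images will show.

Next I ask whether infectious virus survives either treatment. Medium absorbs at 254 nm, but 1.4 J/cm² is a very large dose, and a thin, uncovered layer should receive far more than inactivation needs. Hantavirus particles are roughly 100 nm across, well above the pore size of a 300 kDa membrane. Either treatment would have to leave enough virus to infect a substantial share of cells at the gap edge, so trace survival would not matter.

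Timing gives me more pause, because the cells have only eight and a half hours of exposure and hantaviruses replicate slowly. That allows entry and early viral synthesis, but essentially no spread. Taking the supposed slowing as given, its size will depend on how many cells the initial inoculum infects, and it may develop mainly late in the window. That limits the magnitude without changing which arm can show it.

For both viruses, I expect untreated infected supernatant to give less gap closure than untreated control medium, perhaps modestly. UV-treated supernatant should match its UV-treated control, and the flow-through should match its filtered control. The three controls need not match one another, so I would express each arm relative to its own. Persistent slowing after UV or filtration, with loss of infectivity confirmed, would argue against the replication-only explanation.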